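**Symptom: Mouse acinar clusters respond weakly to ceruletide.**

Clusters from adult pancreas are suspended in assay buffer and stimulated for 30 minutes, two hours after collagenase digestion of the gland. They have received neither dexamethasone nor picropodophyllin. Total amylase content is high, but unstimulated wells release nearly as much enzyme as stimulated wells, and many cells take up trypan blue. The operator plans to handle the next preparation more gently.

**Likely cause:** The cells were injured during isolation and are leaking enzyme. Gentler handling is the right response.

**What to rule out:** Acinar cells that have been expanded into duct-like organoids need their identity restored. Those cultures receive dexamethasone and picropodophyllin during days 0–4 only, because later exposure hinders maturation. These clusters left the gland two hours ago and were never expanded, so they need no such pulse. In fresh acini, dexamethasone actually reduces Ptf1a.

**Remedy:**

1. Shorten the digestion and include soybean trypsin inhibitor.
2. Disperse the tissue with wide-bore tips, keeping small clusters intact.
3. Let the clusters settle through buffer containing albumin, and discard the debris.
4. Allow about 30 minutes of recovery at 37 °C, check dye exclusion and replace the buffer.
5. Test several ceruletide concentrations beside an unstimulated control, since excessive doses suppress secretion.
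6. Calculate percent release as 100 × supernatant amylase / (supernatant amylase + cellular amylase).

Basal release should fall as viability improves, making the stimulated response easier to see.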